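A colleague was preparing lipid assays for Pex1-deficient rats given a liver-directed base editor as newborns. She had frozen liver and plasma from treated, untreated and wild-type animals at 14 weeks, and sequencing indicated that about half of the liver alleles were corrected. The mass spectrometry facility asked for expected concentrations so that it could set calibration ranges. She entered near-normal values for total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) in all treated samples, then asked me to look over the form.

I would change the C26:0-LPC entries to the untreated range, for liver as well as plasma. Her near-normal estimate is reasonable for total hepatic C26:0, although total plasma C26:0 will probably fall only mildly.

The form assumes that lipids sharing a fatty acid recover together. However, the total assay hydrolyzes the sample and sums chains from many lipid classes, so its result can drop while a minor species stays high. C26:0-LPC has its own balance of synthesis, remodeling, breakdown and clearance, and uncorrected tissues may supply it too. It can persist for months in a liver whose histology and gene expression have recovered, though the reason is unsettled.

She should list the sources and turnover of each measured pool and predict it separately. She should also reserve tissue for C27 bile acid intermediates, which should normalize, and judge efficacy from those and total hepatic C26:0.

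These expectations rest on limited mouse evidence reaching about four months. Running a few samples from each group first will check the ranges in rats.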